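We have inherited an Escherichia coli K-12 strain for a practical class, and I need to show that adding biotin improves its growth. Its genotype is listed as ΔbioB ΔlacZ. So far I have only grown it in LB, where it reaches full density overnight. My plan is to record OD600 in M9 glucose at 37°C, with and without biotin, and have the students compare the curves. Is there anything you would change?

Keep your plan, including the temperature. Testing only at the optimum can mislead when a bacterium makes its own vitamin, because synthesis may keep pace there and a supplement may help only at other temperatures. Reports of that effect are mixed, so it needs checking in any strain that can make the vitamin. Yours lacks bioB, which encodes biotin synthase. It therefore needs supplied biotin at 37°C too, and a temperature survey is unnecessary.

Wash the overnight cells in M9 and dilute them to about OD600 0.0001, since LB carries biotin with it. Treat the medium with streptavidin if any ingredient might contain traces. Set up replicate wells with no biotin and with 4 nM biotin, add cell-free blanks, and read every 15 minutes with shaking.

For the supplemented wells, fit ln(blank-corrected OD) against time over the exponential phase and calculate doubling time as ln2/slope. The plain wells should show little or no growth. Try this once before the class. If they grow well, look for biotin contamination and verify the strain.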